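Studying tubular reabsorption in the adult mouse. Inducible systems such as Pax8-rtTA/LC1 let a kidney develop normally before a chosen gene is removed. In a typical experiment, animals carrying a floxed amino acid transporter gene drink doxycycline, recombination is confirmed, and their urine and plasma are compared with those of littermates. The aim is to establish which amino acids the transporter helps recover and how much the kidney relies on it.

Schedule the experiment around the disappearance of the protein. In long-lived tubular cells, a stable transporter can survive its mRNA by weeks. Most of the cortical supply may remain after a fortnight, so testing then understates the defect.

Treat all mice with 2 mg/mL doxycycline in 2% sucrose on days 0–10 and 28–30. By day 28, assign animals of equal induction age to isocaloric 18% or 40% casein. The richer diet exposes defects that unused transport capacity would otherwise cover. Habituate to metabolic cages on days 32–34, offering food for 16 hours from lights-off. Collect urine for a full amino acid profile on days 35–36, followed by plasma and kidneys.

Verify loss in cortical membranes separately from medullary ones, because cortex does most of the reabsorbing and may clear the protein later. The normalized knockout signal should be roughly 10% of control.

This schedule rests on limited evidence from one transporter and is not a proven minimum. Pilot blots at two, four and five weeks show whether it fits another.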